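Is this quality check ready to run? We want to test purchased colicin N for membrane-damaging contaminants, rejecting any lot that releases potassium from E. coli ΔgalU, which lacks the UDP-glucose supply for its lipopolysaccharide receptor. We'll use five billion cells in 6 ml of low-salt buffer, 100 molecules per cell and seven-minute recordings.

**Best answer:** Most people would ask whether salt will block colicin binding, but your low-salt buffer takes care of that.

I would question the reliance on a partly dismantled pathway as a blank. Such pathways often retain some output, which a responsive assay magnifies. An overexpressed adrenaline receptor labelled "uncoupled", for example, still gives substantial calcium signals, probably because very little needs to reach the surface.

Your strain probably keeps enough glucose-bearing receptor for so small a dose. Clean colicin would then trigger efflux, and you would reject good lots.

Change the strain first. The supply mutant ΔgalU responds to colicin N nearly like wild type, unlike the transferase mutants ΔwaaG and ΔwaaF. Choose ΔwaaF, and confirm in three runs with a trusted lot that its trace matches untreated cells while the parent responds. Do that validation with the electrode, because growth tests give ΔgalU and ΔwaaG the same rating despite their opposite efflux behaviour.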